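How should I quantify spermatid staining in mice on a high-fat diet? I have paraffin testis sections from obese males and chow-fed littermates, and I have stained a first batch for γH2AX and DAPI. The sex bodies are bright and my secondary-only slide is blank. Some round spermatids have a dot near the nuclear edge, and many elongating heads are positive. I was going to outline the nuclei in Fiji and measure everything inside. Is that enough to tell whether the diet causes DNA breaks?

First find out whether those edge dots sit on the acrosome. It hugs the nucleus closely enough to fall inside your outlines, and anti-γH2AX may cross-react with it. If so, differences in staging or acrosome shape could fake or hide a diet effect. The evidence is thin, and some labs see no such signal in round spermatids, so test your own staining.

A blank secondary-only slide is expected even with a cross-reactive primary. Sex bodies show that your antibody binds γH2AX, without showing what else it binds.

1. Stain fresh sections, adding peanut agglutinin at around 5 µg/mL. Choose spectrally distant fluorophores, scan sequentially and check bleed-through with single stains.
2. Acquire confocal stacks at roughly 0.3 µm intervals. Work from slices and side views, as projections merge the two structures.
3. Go through chow-fed testis stage by stage, asking whether γH2AX follows the acrosomal granule, cap or ridge. Look hardest at VIII and X–XI. Everything after this depends on the answer.
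4. For stages with overlap, score DAPI minus a dilated acrosome mask. Base the dilation on measured blur, allowing more in z, and validate it locally. For clean stages, score all of DAPI.
5. Count a round spermatid only when a focus falls in the scored region. Try twice nucleoplasmic background over two slices, then tune that on untreated and irradiated testis. Mark unresolved cells unscorable.
6. Use mean background-subtracted intensity in that region for elongating heads. They normally contain γH2AX around steps 9–12, so compare like steps.

If you mask, rerun each animal with no mask and with a broader one, and give excluded volume and unscorable counts for both diets. An effect lost on masking may come from the acrosome. In either case, back up any surviving difference with a second, independent antibody and TUNEL or comet. H2AX-null sections, if obtainable, will expose nonspecific staining.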